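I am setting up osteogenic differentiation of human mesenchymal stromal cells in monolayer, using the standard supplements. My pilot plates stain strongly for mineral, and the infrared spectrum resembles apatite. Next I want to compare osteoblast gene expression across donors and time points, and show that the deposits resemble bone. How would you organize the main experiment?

The usual first move is to scale up with 10 mM β-glycerophosphate. That leaves the phosphate dose to alkaline phosphatase, which differs between donors and changes during differentiation, while each feed resets the level. Because free phosphate alters osteoblast markers, your comparisons would partly reflect unequal dosing.

Leave it out. Blend 0.3 M dibasic and monobasic sodium phosphate about four to one, to pH 7.4, filter-sterilize, and dilute 1:100 into low-glucose DMEM with 10% serum and your other inducers. This adds 3 mM. Feed twice weekly for 28 days, keeping induced wells without added phosphate as RNA controls.

Your spectrum cannot exclude nonspecific precipitation. Wash and fix the layers using Tris-buffered saline, extract in 1 M hydrochloric acid for 48 hours at 37 °C, and centrifuge. Assay calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both, and distrust molar calcium-to-phosphate ratios well under 1.63.

The evidence is limited and laboratories disagree, so pilot this with your serum, checking phosphate in the used medium.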